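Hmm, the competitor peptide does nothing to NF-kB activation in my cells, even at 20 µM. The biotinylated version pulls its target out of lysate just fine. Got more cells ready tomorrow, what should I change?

Change the delivery first. The peptide probably isn't reaching the cytosol, and binding in lysate doesn't test that. For tomorrow, electroporate it or use a protein delivery reagent, with a fluorescent peptide to check uptake. If it already carries a penetrating tag, try 5, 20 and 50 µM for an hour in serum-free medium before stimulating, since serum proteases may be destroying it.

Use a submaximal stimulus and an early readout, such as IκBα loss at 15 minutes or nuclear p65 at 30 minutes after TNF. If your target acts downstream of nuclear entry, measure a target transcript at one hour instead. Include mock delivery, a scrambled peptide, an IKK inhibitor and a viability check. Judge uptake in live cells, as fixation can make trapped endosomal peptide look cytosolic.

The other possibility is that it binds without displacing the natural partner. Spare one dish for lysate, add 1 to 50 µM of the unbiotinylated peptide and co-IP the target with its partner. If the complex survives, try adding peptide before the complex forms, or redesign it.

If it competes in lysate but still fails in cells, express it as a GFP fusion. If that fails too, check by knockdown that your stimulus actually needs the target.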